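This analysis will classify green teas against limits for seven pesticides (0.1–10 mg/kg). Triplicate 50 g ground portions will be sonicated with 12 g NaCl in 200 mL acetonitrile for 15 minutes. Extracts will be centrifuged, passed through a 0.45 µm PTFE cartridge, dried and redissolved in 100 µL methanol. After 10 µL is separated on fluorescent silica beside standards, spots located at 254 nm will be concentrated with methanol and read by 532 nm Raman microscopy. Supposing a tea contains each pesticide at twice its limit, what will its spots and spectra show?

It helps to work out what reaches the plate. At twice the limits, 50 g of tea contains 10–1,000 µg of each pesticide, so spotting a tenth would deliver 1–100 µg at full recovery. As clean standards, those amounts could plausibly be located and read.

Your sample, however, also carries everything else that acetonitrile extracts. That much green tea contains roughly 1–2 g of caffeine and several grams of catechins, plus chlorophylls, carotenoids and waxes. Salt does little to exclude them, and centrifugation and PTFE filtration remove only particles. Even if just 1% of the leaf mass were extracted, you would have about 500 mg of residue to dissolve in 100 µL of methanol. It would form a dark paste, and any liquid you could spot would carry milligrams of material onto a lane suited to tens or perhaps hundreds of micrograms.

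Running standards alongside does not cancel this, because only the tea lanes are overloaded. Their components will streak and migrate differently, while caffeine and catechins darken the plate at 254 nm. At 532 nm, fluorescence from the pigments can readily overwhelm weak Raman scattering, and concentrating a spot with methanol concentrates those interferents too. An exact imitation of a pesticide's spectrum is unlikely, but masking is very likely.

I would expect green-brown streaks and broad dark bands, with spectra dominated by fluorescence and perhaps caffeine, instead of seven identifiable pesticide spots. An abundant pesticide in a clear region might show, but this noncompliant tea would mostly be unreadable or could falsely pass. Add a real cleanup before concentrating, such as graphitized carbon with PSA at sufficient capacity, checking for loss of planar pesticides and remaining caffeine. Then confirm that blank tea spiked at each limit gives identifiable peaks through the whole procedure, and use that as your comparator.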